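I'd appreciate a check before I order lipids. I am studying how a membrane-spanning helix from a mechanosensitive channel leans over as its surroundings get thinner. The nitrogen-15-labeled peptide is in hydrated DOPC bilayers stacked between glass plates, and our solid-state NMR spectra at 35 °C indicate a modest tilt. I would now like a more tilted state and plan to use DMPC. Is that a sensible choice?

Yes, go ahead with DMPC. Choosing by thickness can backfire when a nanodisc belt confines a small lipid patch, where cold-assembled DSPC can favor a flattened channel. Your bilayers extend across glass plates with no belt to fix their area, so that concern does not apply.

Keep the peptide-to-lipid ratio unchanged, hydrate thoroughly, and record at 35 °C, where DMPC is fluid. Verify alignment by phosphorus-31 NMR, then fit the tilt as before. The thinner bilayer should encourage the helix to lean further to bury its hydrophobic length.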